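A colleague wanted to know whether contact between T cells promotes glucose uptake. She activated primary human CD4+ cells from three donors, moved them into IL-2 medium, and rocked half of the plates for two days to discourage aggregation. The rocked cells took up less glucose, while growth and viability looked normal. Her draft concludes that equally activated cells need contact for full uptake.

Review: "Equally activated" needs measuring. Rocking can lower surface CD25 and ICAM-1 despite preactivation, IL-2 and normal growth, and glucose uptake rises with activation. Expect lower levels, but check, since evidence is slim and labs disagree. Using identical plates, volumes and densities, stain both markers at the split and at 48 hours. Calculate each donor's log2(rocked / static) intensity across all live singlets. If it is negative, attribute the uptake difference jointly to agitation, contact and activation, then probe contact by blocking LFA-1 in static wells.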